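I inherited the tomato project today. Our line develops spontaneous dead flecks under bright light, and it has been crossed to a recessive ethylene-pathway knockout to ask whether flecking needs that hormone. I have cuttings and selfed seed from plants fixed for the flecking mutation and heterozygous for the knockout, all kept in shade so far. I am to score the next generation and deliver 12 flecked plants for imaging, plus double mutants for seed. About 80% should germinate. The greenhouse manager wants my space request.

My first thought is that at least three quarters will fleck, so 30 seeds should do. But the knockout was called recessive for another trait in another background. Arabidopsis sid2 is normally recessive too, yet a single copy keeps atips1 leaves clean. That says nothing certain about tomato, but half my family will be heterozygous, so their behavior could change my yield threefold.

I should therefore start with the cuttings. I will put them under bright light beside comparable cuttings of the flecking line. If only the controls fleck, I will suspect that one knockout copy is enough.

For the request, I need the flecked fraction, p = a/4 + b/2 + c/4. Here a, b and c are the chances of flecking with no, one and two knockout alleles. Full suppression gives 0.75 if it takes two copies and 0.25 if it takes one. Until the cuttings tell me otherwise, I will budget on 0.25.

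To be about 97.5% sure of getting 12, I need Np − 2√(Np(1−p)) to be at least 12. Trying N = 80 gives 20 minus about 7.7, which just passes. Allowing for germination, I will ask for 100 pots.

The seedlings and single-mutant controls must go into bright light at the same age and day length, or I could mistake weak induction for suppression. I will compare the flecked and clean counts with both 3:1 and 1:3 and genotype each group. If ethylene is irrelevant, they may all fleck.

I also cannot pick seed parents by eye. Should one copy suffice, two out of three clean plants will be heterozygotes, and the flecked ones should lack the knockout entirely. Nothing gets a double-mutant label before its PCR is done.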